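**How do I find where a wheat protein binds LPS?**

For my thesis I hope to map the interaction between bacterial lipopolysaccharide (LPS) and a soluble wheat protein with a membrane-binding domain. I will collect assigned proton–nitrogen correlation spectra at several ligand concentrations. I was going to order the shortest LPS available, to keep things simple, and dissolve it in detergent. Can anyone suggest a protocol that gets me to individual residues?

**Best answer:** Make smooth LPS, the long form with O-antigen, your first attempt. Short, rough LPS can give no sign of binding even in detergent, so you might discard a real interaction.

The precedent is narrow. Soluble E. coli LPS transport proteins show small, mappable shifts with 0.8 mg/mL of laboratory-purified O157:H7 LPS. You will have to check whether that carries over to a plant protein or a supplier's material. Membrane binding is a particular reason for care: α-synuclein loses signals over a whole domain at around half a milligram of commercial smooth LPS per millilitre, probably by attaching to micelles, while a low dose leaves it unchanged.

First, make up purified smooth LPS. A workable buffer is 50 mM sodium phosphate with 150 mM NaCl, pH 8, at 25–45 °C, protein stability permitting.

Next, collect a spectrum without ligand and add roughly 0.1 mg/mL. Mirror each addition with plain buffer in a control tube. Always calculate intensity with LPS divided by intensity without it, peak by peak, before going higher.

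If those numbers hold up, proceed in stages to 0.8 mg/mL. Pick out shifts greater than two standard deviations, which can mean a mere 0.02 ppm, and see whether they group together. Repeat on any complex your protein forms, since interfaces may respond only when assembled.

Don't chase saturation or derive a Kd from total LPS. Smooth LPS forms aggregates as well, and being better dispersed needn't make it more monomeric. Whether dispersal or chemistry accounts for its usefulness is still undecided.

You can test the short form alongside it in the same buffer without detergent. That reveals which works, though not why, and clustered, dose-dependent shifts with intact intensities would justify keeping it.

Follow flat spectra with a different assay. If a domain's peaks vanish, claim just that domain, as less LPS may not uncover a site. If only smooth LPS gives a cluster, make no assumption about lipid A versus sugar contacts and build your map from it.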